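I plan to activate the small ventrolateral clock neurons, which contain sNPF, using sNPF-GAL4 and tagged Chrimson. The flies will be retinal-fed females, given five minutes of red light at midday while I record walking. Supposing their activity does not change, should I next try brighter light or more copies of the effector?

**Best answer:** Both options assume that your tool reaches the cells. When delivery skips a subgroup, that subgroup carries on as before and drops out of the result. Small tracer injections in young mouse cortex, for instance, miss the earliest-born neurons, which then get misclassified. If GAL4 skips your neurons, you could wrongly decide that they don't influence walking.

With this line, that is a real prospect. Although four of these cells per hemisphere contain sNPF, even antibody-stained 40xUAS-mCD8::GFP reveals about none in females and under 0.5 in males. The data are few, and undetectable effector might still function, but extra copies may barely help. Switch to PDF-GAL4, remembering that it also covers the large ventrolateral cells, and confirm the Chrimson tag in PDF-stained neurons before repeating the assay.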